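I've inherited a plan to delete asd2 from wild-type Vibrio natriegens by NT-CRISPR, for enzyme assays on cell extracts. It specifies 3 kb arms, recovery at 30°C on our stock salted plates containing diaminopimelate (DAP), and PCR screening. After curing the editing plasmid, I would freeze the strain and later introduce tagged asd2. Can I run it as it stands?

A biosynthetic gene goes out, a product of its pathway is in the plates, and the replacement comes later. Arrangements like that fail when the cell needs the external supply and its envelope won't admit it. In this species, added DAP doesn't seem to rescue cells that cannot make any, possibly because they can't import it. If I were removing the last asd copy, I'd expect no mutants and would put a complementing gene in first.

But I'm starting from wild type, so asd1 remains, and it supports growth alone. These cells will go on making their own DAP, and whether any enters from the agar is irrelevant. I'll delete asd2 as written, confirm by PCR and sequencing, freeze the plasmid-free strain, and add the tagged gene afterwards.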